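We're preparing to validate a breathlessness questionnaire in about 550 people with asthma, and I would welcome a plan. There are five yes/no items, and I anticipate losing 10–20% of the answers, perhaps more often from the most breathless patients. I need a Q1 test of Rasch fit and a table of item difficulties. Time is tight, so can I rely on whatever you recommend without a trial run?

Use marginal maximum likelihood on the answers you receive, and take your difficulties from that fit. Do not fill blanks with the model's likeliest answers. That makes Q1 reject a true model about one time in five at 10% missing and most times at 20%, even with random gaps. Without imputation, expect about one in ten at 20%.

Before dropping an item, retest with random fills. For patients with three or more answers, draw "yes" with probability 1/(1 + exp(δ − θ)), where δ is difficulty and θ is breathlessness, and keep everyone else's observed answers.

You can adopt these choices without a trial, since they are established by simulation for scales and samples like yours.

What you cannot assume is that every index will be accurate if breathlessness drives skipping and losses reach 20%. Check this once the data arrive. Simulate many datasets from your fit, delete answers at your rate both randomly and by breathlessness, and compare rejection rates and estimates with the undeleted versions. Start recruiting now, and run that check before publishing.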